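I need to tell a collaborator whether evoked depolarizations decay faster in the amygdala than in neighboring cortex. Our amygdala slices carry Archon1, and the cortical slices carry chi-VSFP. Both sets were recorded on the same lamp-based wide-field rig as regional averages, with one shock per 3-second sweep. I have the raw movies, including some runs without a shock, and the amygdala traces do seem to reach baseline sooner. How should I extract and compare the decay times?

Most people would normalize to the prestimulus frames and fit the decays directly, trusting Archon1 to hold steady. Its stability in laser-lit cells does not transfer to lamp-lit tissue averages, however. Your amygdala baseline may fall several percent per sweep, against about one percent with chi-VSFP. A sinking baseline pulls a positive response down early and imitates faster decay.

Those sizes are only loosely established, so measure 100 × (F_start − F_end) / F_start in each field's unfiltered no-shock runs. Provided their illumination and length match, subtract them from the shock runs and divide by resting fluorescence. Where no matching run exists, subtract an exponential fitted outside the response. Population signals need well over a hundred milliseconds to fall to about a third of peak, so exclude several times that span.

Make sure the correction levels a no-shock run you have not used. Only then measure the time from peak to 37% of peak, distrusting tails as small as the residual. Any surviving difference could still reflect the indicators, so confirm it using the same one in both regions.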